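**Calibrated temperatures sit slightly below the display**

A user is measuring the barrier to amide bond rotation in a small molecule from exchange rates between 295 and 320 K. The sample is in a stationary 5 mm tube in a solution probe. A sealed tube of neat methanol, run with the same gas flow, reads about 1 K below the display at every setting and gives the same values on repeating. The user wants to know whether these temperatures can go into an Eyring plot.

**Assessment.** They can. A tidy calibration can mislead when it comes from KBr ⁷⁹Br T1 under magic-angle spinning near room temperature. That relaxation time is only weakly sensitive there, and rotor friction may carry it beyond its calibrated range. It may disagree with the bromine shift by some 10 K and inflate a span by half. Experience varies between facilities, so users of spinning probes should compare both readings with methanol themselves.

This tube is stationary, and the temperatures already come from methanol. Neither frictional heating nor a relaxation thermometer is involved, and a small display offset is ordinary.

**Action.** Keep the existing calibration. For each equilibrated setting, take the hydroxyl–methyl separation Δ in ppm and calculate T = 409.0 − 36.54Δ − 21.85Δ² in kelvin. The relation covers about 180–330 K, which includes the whole series, and field drift cancels in the separation. Plot ln(k/T) against 1/T with those values, and name the standard in the report. No KBr measurement is called for.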